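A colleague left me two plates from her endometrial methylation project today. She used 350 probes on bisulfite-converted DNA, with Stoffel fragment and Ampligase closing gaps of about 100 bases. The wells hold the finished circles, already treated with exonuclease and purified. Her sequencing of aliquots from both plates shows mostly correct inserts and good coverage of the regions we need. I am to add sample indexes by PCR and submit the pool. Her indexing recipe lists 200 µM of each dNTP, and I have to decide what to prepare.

With Stoffel fragment and Ampligase on converted DNA, my first thought is that too much dNTP can cost inserts. That risk belongs to the gap fill, while correct, empty and chimeric circles are still forming. If I were making new captures, I'd begin with 5–50 nM for 16 hours at about 50 °C. Reports on that conflict, so I'd check a dilution series by insert fraction and target coverage.

These circles are already closed and purified, though, and her reads show that they contain what we need. Nothing I add to the indexing reaction can change what was captured. My task is exponential amplification, which needs the normal micromolar nucleotide supply.

So I'll prepare her recipe as written, with 200 µM of each dNTP. I'll choose a cycle number short of the plateau, run a no-template well, clean up the products and confirm their size before pooling. Once the reads return, I'll collapse them by molecular identifier as usual. There is no reason to repeat the capture.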